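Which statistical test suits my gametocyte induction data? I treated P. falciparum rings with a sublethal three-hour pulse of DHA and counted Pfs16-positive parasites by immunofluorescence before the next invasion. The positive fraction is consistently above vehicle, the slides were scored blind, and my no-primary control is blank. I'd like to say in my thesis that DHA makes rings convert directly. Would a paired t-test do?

No test on those counts can support that sentence, because they establish only that more parasites stain. Rings exposed to DHA can show a higher Pfs16-positive fraction in the same cycle while producing no detectable surplus of gametocytes. One possible reason is that the drug turns on a few sexual-stage genes without the rest of development following. Blinding and a blank antibody control would both look fine in that case. Counting only single-nucleus cells is no guarantee either, as arrested asexual parasites can pass that test.

What you need is a repeat in which the cells have time to show what they are.

Start with a dose that most parasites survive, judged from a parallel flask with no growth block. Treat on day 0, wash the drug out and add N-acetylglucosamine to suppress asexual multiplication. Heparin should also work. On day 1, while schizonts have yet to rupture, count total parasitaemia in treated and vehicle flasks separately.

The decisive count comes on day 4, about 96 hours after invasion. Make Giemsa smears and score gametocytes per red cell, accepting only those nobody could dispute, such as D-shaped or elongated forms. Skip the questionable round ones. Then use:

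Conversion (%) = 100 × gametocytaemia on day 4 / parasitaemia on day 1

Show gametocytaemia as well, since reduced starting parasitaemia can push the percentage up. Follow both flasks with a later smear for stragglers. An early reporter such as gexp02 helps if you suspect that converts died before day 4.

Stain aliquots of these same cultures for Pfs16 at about 48 hours, using ML10 in those aliquots to prevent egress, and compare DHA/vehicle ratios across readouts. Your sentence stands if morphology or an independent reporter backs it. Otherwise, write that marker positivity increased.

This caution rests on slim evidence, which is another reason to compare directly. Pfs16 is still a reasonable readout in the cycle after exposure.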